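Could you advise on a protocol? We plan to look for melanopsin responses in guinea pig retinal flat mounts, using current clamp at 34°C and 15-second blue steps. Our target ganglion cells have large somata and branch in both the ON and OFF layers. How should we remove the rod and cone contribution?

Your interpretation will rest on something being fully disabled, and partly disabled systems can do a surprising amount. An enzyme missing one anchor for its iron-sulfur cluster can work well once the cluster is rebuilt, probably because the weakened site refills. For you, the survivor could be OFF bipolar input, which you might then mistake for melanopsin signalling.

In mouse, 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX can leave sustained hyperpolarization and offset bursts, probably through GluK1 kainate receptors. Labs disagree, and population spiking may conceal it, so test guinea pig by voltage. Apply those three, record, then add the GluK1 antagonist ACET at 1 μM, keeping time-matched controls without it. Compare each step's last five seconds with baseline. Leakage should largely vanish, whereas a slow melanopsin depolarization should remain.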